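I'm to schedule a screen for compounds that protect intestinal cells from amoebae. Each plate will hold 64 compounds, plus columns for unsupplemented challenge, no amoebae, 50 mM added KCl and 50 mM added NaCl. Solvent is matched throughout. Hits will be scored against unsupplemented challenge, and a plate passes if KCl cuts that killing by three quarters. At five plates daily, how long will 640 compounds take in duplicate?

Amoebae vary from day to day, but every plate carries its own reference, so that's covered. The paired salts give me more pause, since an active negative control makes real effects look small. Neuron imagers undercount drug responses when buffer alone excites cells and inflates their threshold. Likewise, 50 mM NaCl can stop most amoebic killing, and a claim of potassium selectivity would mean booking time for titrations.

But that error needs the sodium wells to enter a calculation, and none of mine uses them. KCl only has to show that protection is detectable, whatever its cause. NaCl may well protect without changing a single hit or pass.

I'll keep the layout. Ten plates, run twice, makes twenty, so I'll book four days.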